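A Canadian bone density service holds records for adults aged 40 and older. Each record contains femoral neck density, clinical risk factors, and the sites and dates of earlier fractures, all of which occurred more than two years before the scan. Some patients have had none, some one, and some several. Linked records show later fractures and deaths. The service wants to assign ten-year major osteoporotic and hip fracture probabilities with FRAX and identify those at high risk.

**1. Why is entering yes for prior fracture insufficient for some patients?**

That answer hides both number and location. Even with bone density supplied, major fracture risk is around 30% higher than predicted after clinical vertebral or multiple fractures. Hip risk is around 70% higher after multiple fractures. A small allowance based on count alone probably falls short, and it overlooks the person with one vertebral fracture.

**2. How should the service calculate and classify risk?**

It should tally separate, clinically diagnosed low-trauma fractures, disregarding skull, neck, hands, ankles and feet, and mark clinical vertebral fractures. It then runs Canadian FRAX with femoral neck density, entering yes for a tally of at least one, and multiplies by the first applicable row.

| Qualifying history | Major | Hip |
|---|---|---|
| At least two fractures, vertebral or otherwise | 1.3 | 1.7 |
| A single clinical vertebral fracture | 1.3 | 1.0 |
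| Anything else, including a single hip fracture | 1.0 | 1.0 |

Classification comes last. Someone with three fractures and outputs of 19% and 2.4% moves to 24.7% and about 4.1%, passing the 20% and 3% cutoffs.

**3. How far can these factors be trusted, and how can they be checked?**

Support is limited to internal validation in a largely female population. The 1.7 is uncertain, and the excess may be smaller with exactly two fractures, so unadjusted results should be saved. Use with other national models, without bone density, or for symptomless imaging findings is unproven.

Within each history group, the service can divide observed ten-year cumulative incidence, treating death as a competing risk, by mean predicted probability. For local factors, it should calculate these ratios in a random two-thirds of patients and retain those whose confidence intervals exclude one. Adjusted ratios in the remaining third should then lie close to one.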